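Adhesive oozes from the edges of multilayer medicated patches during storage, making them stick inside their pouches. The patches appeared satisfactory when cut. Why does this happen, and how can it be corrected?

This is most likely cold flow. Pressure-sensitive adhesive creeps over weeks, so freshly cut edges can look fine. The usual causes, likeliest first, are these:

1. The adhesive is too soft, often because drug or enhancer plasticises it. Reduce the enhancer, use a more cohesive or crosslinked grade, or try 2 to 5% colloidal silica. Migration between layers can also soften an initially firm one.
2. Solvent remains or cure is incomplete. Dry each layer longer before adding the next, and check any crosslinker ratio. Solvent left in an acrylic layer can also hinder the cure of a two-part silicone gel coated onto it.
3. Pressure or warmth drives the flow. Use roomier pouches and cartons, avoid heavy stacking, and store at or below 25 °C.
4. The adhesive is too thick. Reduce coat weight where the dose allows. Silicone gel on acrylic may cure poorly at about 10 mg/cm² or less, so check for residue on peeling if you thin it.

To separate these, hold pouched patches at 40 °C for one to two weeks, with and without a weight, alongside extra-dried patches and placebos lacking drug and enhancer. A clean placebo points to plasticisation, improvement with drying to solvent or cure, and ooze only under load to packing pressure. Inspect the edges under magnification to see which layer moves.

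Recheck adhesion and drug release after any formulation change. If reformulation isn't possible, use an oversized, dimpled release liner with a release-coated cover sheet to keep the edges off the pouch. Conventional silicone adhesives need a fluorinated release coating, though soft silicone gels can use low-density polyethylene.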